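An instrument that sorts things along one scale will merge any that happen to score alike. Certain enzymes, for example, lengthen chains with alternating neutral and charged units, which shift them in opposite directions on an ion-exchange column. Short products can come out alongside the starting material, as though nothing had happened.

On protein blots, the coincidence is one of size. An antibody used to detect RUFY1 also binds another protein as large as RUFY1's short form. Counting that band inflates the total, and its position gives no warning.

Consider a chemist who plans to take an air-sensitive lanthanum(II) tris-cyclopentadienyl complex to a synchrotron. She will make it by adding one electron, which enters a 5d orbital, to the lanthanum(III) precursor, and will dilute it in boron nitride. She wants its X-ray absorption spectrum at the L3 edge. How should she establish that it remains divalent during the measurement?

The tempting scale is the energy of the strongest peak, and her two oxidation states may crowd together on it as the chains and proteins do on theirs. A spread-out 5d electron has little influence on the inner electrons that absorb the X-rays. Her intact compound will probably look spoiled.

For holmium and several other lanthanides with these ligands, a finer detail separates the pair. The second derivative, which measures the spectrum's curvature, has a dip 2–3 eV below the precursor's peak that disappears on reduction. She must check that lanthanum behaves likewise. She should measure precursor, product and a 1:1 blend identically, under vacuum at 100 K or below in an unfocused beam. If the dip is reproducible in the precursor and fainter in the blend, its absence from an equally clean product spectrum would indicate mostly divalent material.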